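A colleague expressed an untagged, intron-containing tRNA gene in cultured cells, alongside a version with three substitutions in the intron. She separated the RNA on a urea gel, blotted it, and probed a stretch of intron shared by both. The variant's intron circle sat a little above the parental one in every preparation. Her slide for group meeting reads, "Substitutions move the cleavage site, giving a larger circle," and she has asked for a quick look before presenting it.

The blot cannot support that caption. Small circles can stay partly folded in urea, so a few substitutions may slow one reproducibly without adding a nucleotide. Shape or base modification should head her list of explanations, although neither is proven. She should reverse transcribe both samples, amplify across the junction with outward-facing primers, and align the sequenced products to their own precursors. Matching junctions would argue against a moved cut despite the shift. Until then, the slide should say, "The variant circle migrates more slowly, cause undetermined," and leave cleavage out.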